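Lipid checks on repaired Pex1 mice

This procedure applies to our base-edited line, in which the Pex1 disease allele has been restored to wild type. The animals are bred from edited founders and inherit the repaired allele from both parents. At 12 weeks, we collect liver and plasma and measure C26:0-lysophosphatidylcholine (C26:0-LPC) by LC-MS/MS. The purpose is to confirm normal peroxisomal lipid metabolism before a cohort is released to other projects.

1. Confirm the genotype in the breeding record, because it sets the expectation. C26:0-LPC can remain high for months when an affected mouse has only its liver corrected, even as total hepatic C26:0 recovers. These animals have had functional Pex1 in every cell since conception. They have no uncorrected tissue and no earlier accumulation, so expect wild-type values and use the marker as usual.

2. Run age-matched wild-type and mutant samples in the same batch, with a labeled internal standard. The controls show that the assay separates healthy from affected animals, and the standard corrects for extraction losses.

3. Calculate (mutant − repaired) / (mutant − wild type) separately for liver and plasma, with confidence intervals. This puts both sample types on one scale, where 1 means full normalization.

4. Release the cohort if its concentrations lie within the wild-type range. No extra lipid panel is needed to interpret that result.

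5. Investigate any high value as a real discrepancy. Repeat the assay and the genotyping, since a sample swap or breeding error could explain it.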